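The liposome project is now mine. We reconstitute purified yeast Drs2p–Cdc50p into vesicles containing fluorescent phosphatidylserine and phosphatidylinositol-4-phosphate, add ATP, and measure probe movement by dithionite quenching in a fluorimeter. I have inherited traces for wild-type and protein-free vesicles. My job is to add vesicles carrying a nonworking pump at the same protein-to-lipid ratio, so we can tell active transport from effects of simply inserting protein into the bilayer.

Matching that ratio means I need as much intact mutant complex as wild type, so yield decides my choice. The familiar D560N substitution at the phosphorylation site drives down expression of both subunits. A normal batch would leave me with nearly empty vesicles, little better than the blank I already have. Concentrating the eluate could concentrate impurities too.

E342Q suits this job better. It stalls at dephosphorylation, stays with Cdc50p and is recovered in wild-type quantities. It should still accept phosphate, but I only need it unable to cycle.

The size of the D560N penalty is not well established, so I will check my own constructs. I will grow them beside wild type, probe equal membrane protein for each subunit, and read trial eluates from equal culture volumes against a wild-type dilution series. My culture volume will be the usual one divided by the mutant's fractional yield.

After reconstitution, I will verify that both vesicle sets contain similar amounts of each subunit. I will also confirm that E342Q fails to rescue yeast lacking DRS2.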